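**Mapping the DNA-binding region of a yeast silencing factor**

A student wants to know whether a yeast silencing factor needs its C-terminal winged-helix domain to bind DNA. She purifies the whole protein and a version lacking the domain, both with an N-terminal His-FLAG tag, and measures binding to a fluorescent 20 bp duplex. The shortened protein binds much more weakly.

Declaring the domain required could blame the deletion for damage done by the tag. A tag can obstruct a second DNA-binding surface that matters only once the main domain is gone, so identical tags need not cancel.

Remove the tag from both proteins, or move it to their other ends. Titrate against 20, 40 and 60 bp duplexes, since length can also reverse the result. For each condition, calculate KD(truncated)/KD(full-length), trusting untagged values where they disagree. Say "required" only if binding disappears throughout, and "contributes" if it merely weakens.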